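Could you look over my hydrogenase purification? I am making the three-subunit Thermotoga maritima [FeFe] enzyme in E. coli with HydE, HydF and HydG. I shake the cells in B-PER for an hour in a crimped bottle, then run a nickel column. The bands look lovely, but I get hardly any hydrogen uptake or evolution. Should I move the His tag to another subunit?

Change the lysis before recloning. Detergent protocols can cost a complex over nine-tenths of its activity while leaving it easy to purify.

Sonicate your next pellet below 10 °C in nitrogen-saturated buffer containing 1 mM DTT and 2 mM FMN. Keep everything flushed with argon, which can protect it adequately outside that crimped bottle. Purify promptly and compare specific activity with your old preparation, because this effect is established for just one enzyme. Some hydrogenases reportedly last longer with fresh dithionite, so check your resin's tolerance and try including and omitting it.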